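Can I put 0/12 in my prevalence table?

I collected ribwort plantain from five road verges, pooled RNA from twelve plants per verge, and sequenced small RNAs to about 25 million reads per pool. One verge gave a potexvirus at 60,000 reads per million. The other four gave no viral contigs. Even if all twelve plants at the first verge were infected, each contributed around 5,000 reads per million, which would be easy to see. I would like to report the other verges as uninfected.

Best answer: No. Viral small RNA yield depends on host silencing activity as well as virus abundance, and can differ a thousandfold between similarly infected pools. Your strong library therefore sets no detection limit for the others, where most plants could be infected.

Run RT-PCR with controls on all five pools and sequence the products. Wherever the virus amplifies, test each plant's saved extract and report positives divided by plants tested, with a binomial interval. Until then, enter "not detected by small RNA sequencing; number infected undetermined" for four verges and "at least one infected" for the first.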